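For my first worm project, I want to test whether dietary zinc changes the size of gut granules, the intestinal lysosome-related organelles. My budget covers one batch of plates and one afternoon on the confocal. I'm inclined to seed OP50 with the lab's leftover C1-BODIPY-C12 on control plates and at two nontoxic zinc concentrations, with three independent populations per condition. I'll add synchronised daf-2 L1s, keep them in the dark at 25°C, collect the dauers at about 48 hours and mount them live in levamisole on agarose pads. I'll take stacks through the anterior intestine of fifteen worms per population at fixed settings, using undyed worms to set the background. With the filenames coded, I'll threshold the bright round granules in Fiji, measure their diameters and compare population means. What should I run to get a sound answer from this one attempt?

My measurement depends on the bright round objects being gut granules, and I doubt that most of them would be. C1-BODIPY-C12 is a fatty acid analogue, so although some reaches gut granules, it is also built into the fat in lipid droplets. Larvae heading into daf-2 dauer stockpile fat, giving the dye a large competing destination of similar size and shape. More dye would brighten both compartments, and less would not reliably separate them. I could end up reporting an effect of zinc on fat storage as a change in granule size. Undyed worms and coded filenames would not expose that mistake.

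Time works against me too. Dauers stop feeding, so their dietary zinc intake ends, and at 48 hours some animals may still be completing the moult. If zinc slightly delays development, I would be comparing different stages of intestinal remodelling. Nothing in my question requires dauers, and feeding larvae would keep taking in zinc until I mount them.

The rest worries me less. Toxicity is unlikely at these doses, levamisole is shared across conditions, and comparing population means avoids treating thousands of granules as independent. Three populations will reveal only a fairly large effect, but 135 stacks already fill an afternoon. Gut granules also supply their own label, blue autofluorescence, which lipid droplets lack. Zinc might alter its brightness or add a poorly fluorescent lobe, so what I measure will be the size of the autofluorescent compartment.

I'll leave out the BODIPY and image autofluorescence with the 405 nm laser, taking background from tissue between granules. I'll also raise the L1s at 15°C, where daf-2 animals should keep feeding, and pick L4s by vulval shape, booking the confocal for roughly three to four days after plating. The zinc doses, replication and blinded comparison stay as planned.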